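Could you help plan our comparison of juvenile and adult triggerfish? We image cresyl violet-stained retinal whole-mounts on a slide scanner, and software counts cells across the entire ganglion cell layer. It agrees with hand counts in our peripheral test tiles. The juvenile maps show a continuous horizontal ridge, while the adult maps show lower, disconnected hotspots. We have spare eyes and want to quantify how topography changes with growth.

First establish whether the adult ridge was fully stained. Thick vitreous tends to persist along the central meridian, where it can hide half or more of the cells at the peak and split a ridge into hotspots. Scanning everything does not reveal unstained cells, and your peripheral validation tested the region least likely to suffer.

1. Hide the age labels and view raw meridian and peripheral tiles at identical settings, with automatic contrast turned off.
2. Mask faint areas as missing. Retain areas whose cells are strongly coloured but far apart.
3. Overlay the masks on your maps. Replace any retina whose mask crosses the expected ridge, and do not interpolate across it.
4. Dissect the spares, lifting off all vitreous while sparing the cell layer. Recheck the centre and log any residue.
5. Confirm uniform staining, check the software against hand counts within the ridge, and only then compare ages.

I cannot tell from maps whether your adults were harder to clean. Growth may really change topography, so trust hotspots that persist across clean adult preparations.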